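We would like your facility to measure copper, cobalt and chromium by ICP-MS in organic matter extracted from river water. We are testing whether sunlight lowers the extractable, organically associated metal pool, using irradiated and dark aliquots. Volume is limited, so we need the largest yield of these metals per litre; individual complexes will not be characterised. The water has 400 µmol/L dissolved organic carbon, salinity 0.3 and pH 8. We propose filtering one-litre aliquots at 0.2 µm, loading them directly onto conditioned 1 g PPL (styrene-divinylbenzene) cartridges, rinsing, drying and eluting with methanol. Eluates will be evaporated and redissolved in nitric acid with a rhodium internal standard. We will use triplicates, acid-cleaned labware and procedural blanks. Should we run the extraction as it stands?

For this to give the largest yield, contamination must be controlled, the cartridge must have enough capacity, and the organic matter carrying the metals must stick to it. Your cleaning and blanks address the first. One litre contains 4.8 mg of carbon, about 1% of the sorbent mass as organic matter, so overloading is unlikely.

Retention is less secure. PPL works mainly by hydrophobic interaction, and at pH 8 the carboxyl groups of river organic matter are ionised. Much of the humic and fulvic material that binds metals should therefore pass through. Neither triplicates nor rhodium added afterwards would reveal that loss. Sunlight also tends to make organic matter more polar, so poorer retention could contribute to a decline even where the metals remain bound.

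Acidifying to pH 2 would neutralise most of those groups and retain considerably more carbon, but protons can also displace metals. Which effect wins? Chromium(III) and cobalt(III) exchange ligands slowly, so their complexes should largely survive brief acidification. Copper and cobalt(II) are more labile, and some will be released. However, a complex preserved at pH 8 contributes nothing if it runs to waste. I expect a better overall yield with acidification, with copper the least certain. Since you are not characterising individual complexes, altered speciation is an acceptable cost, provided you describe the pool as PPL-extractable at pH 2.

I would therefore change the loading step. After irradiation and filtration, acidify both light and dark aliquots to pH 2 with ultrapure hydrochloric acid, load after the same short interval, and rinse with 0.01 mol/L acid, treating the blanks identically. Before committing the experimental water, extract one split sample at both pH values to check that copper losses do not outweigh the gain.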